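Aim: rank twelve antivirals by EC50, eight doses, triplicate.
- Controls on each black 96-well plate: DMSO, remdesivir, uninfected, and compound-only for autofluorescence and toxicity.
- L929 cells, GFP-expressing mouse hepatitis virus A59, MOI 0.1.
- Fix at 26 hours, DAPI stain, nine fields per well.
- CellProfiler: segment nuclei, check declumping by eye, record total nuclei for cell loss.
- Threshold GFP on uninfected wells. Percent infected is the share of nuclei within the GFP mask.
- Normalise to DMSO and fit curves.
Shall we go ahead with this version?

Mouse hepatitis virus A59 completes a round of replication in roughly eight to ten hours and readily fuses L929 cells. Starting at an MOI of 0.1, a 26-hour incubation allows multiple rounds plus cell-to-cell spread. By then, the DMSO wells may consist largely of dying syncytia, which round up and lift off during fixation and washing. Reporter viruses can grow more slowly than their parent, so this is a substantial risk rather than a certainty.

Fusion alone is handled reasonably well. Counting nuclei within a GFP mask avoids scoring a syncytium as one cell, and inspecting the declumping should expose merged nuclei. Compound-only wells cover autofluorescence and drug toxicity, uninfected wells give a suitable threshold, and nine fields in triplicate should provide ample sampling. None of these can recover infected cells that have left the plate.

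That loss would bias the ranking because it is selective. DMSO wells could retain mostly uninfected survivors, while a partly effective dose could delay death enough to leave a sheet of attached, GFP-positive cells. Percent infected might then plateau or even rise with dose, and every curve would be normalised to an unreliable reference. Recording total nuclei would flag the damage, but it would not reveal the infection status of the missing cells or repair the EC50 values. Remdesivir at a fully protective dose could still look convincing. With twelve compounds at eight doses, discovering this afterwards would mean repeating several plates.

Even a normal nuclear count would leave one assumption untested, which is that infected cells stay fluorescent for as long as they stay attached. A dying cell with a leaky membrane might lose GFP well before its nucleus disappears, and it would then be scored uninfected. Which happens first here is a matter for observation.

Limited experimental evidence suggests that some syncytia in this system can go dark while still attached, with GFP fading after a peak near 20 to 24 hours. That timing may differ between stocks, and the size of the undercount is uncertain, but it makes GFP alone a doubtful measure at 26 hours.

Do not run this version yet. Fix triplicate infected DMSO and uninfected wells at 12, 16, 20, 24 and 26 hours, and compare the DAPI and GFP images for nuclear clusters lacking fluorescence. Run the screen at the latest time before GFP declines or the monolayer sheds. In that screen, detect syncytia from DAPI alone, using uninfected wells to set the clustering cutoffs, and fit the curves to the share of nuclei lying in either a syncytium or the GFP mask.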